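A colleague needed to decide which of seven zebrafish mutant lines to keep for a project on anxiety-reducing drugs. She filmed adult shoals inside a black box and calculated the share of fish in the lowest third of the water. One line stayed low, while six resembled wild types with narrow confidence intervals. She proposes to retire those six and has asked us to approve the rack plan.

Keep the six for now, because they could include her best model. A box provides shelter and can abolish even severe bottom-dwelling. Wild types may be unaffected, so good controls offer no reassurance, and her narrow intervals describe only behaviour in the box.

She should test all seven lines and controls both boxed and uncovered on a table in the middle of the room. Keep the tank, water depth and, where possible, brightness the same. Use fresh shoals of ten, let them settle for five minutes, and film from the side for ten. Score all three thirds, including in her existing videos, because some mutants crowd the surface only when enclosed.

Treating shoals as replicates, estimate mutant minus wild type in each setting, then subtract the boxed difference from the exposed one. Retire a line as negative only when both settings' intervals exclude a useful effect. Check candidates with an independent allele and an endurance test before dosing.

Nobody knows how common this masking is, but filming is cheaper than recovering a discarded line.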